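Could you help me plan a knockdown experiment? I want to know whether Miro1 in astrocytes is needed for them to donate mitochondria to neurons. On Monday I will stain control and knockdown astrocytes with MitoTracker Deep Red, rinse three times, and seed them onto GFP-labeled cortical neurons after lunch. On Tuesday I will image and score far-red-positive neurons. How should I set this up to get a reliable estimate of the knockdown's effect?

Move the mixing to Tuesday. Freshly rinsed astrocytes still release dye, which stains neuronal mitochondria in both groups and could hide a real knockdown effect. After Monday's staining, rinse with PBS, wash five times with medium, and keep the astrocytes attached in dye-free medium for 24 hours, identically for both groups. Then harvest, wash each pellet twice and seed. That interval has been tested in few cell types, so also culture each donor group above neurons in 0.4 µm inserts throughout the assay. Those neurons should look like neurons kept with unstained donors.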